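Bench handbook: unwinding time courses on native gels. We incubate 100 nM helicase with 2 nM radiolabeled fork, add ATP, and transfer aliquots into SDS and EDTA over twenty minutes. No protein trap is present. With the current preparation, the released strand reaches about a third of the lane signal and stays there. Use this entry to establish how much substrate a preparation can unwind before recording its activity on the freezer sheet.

1. Set up two tubes, because starting with ATP can roughly halve the plateau while giving perfectly reproducible gels. Preincubate enzyme with fork in one and start with ATP. Preincubate enzyme with ATP and magnesium in the other and start with fork.

2. Match the incubations and final concentrations so that only the order differs. Try five minutes at 37 °C, 2 mM ATP and 10 mM magnesium.

3. Estimate ATP spent beforehand as basal kcat × preincubation enzyme concentration × time, since hydrolysis also occurs without DNA.

4. Calculate product/(product + substrate) for each lane, correct for background, and fit F(t) = A[1 − exp(−kt)], adding a second phase if needed. Compare total amplitudes and rates, as both can change.

5. Repeat with an ATPase-dead mutant, which should abolish any gain that reflects motor activity.

6. Record each yield with its order, fork and multiple-turnover conditions, because it depends on them. If the tubes agree, investigate reannealing, inactivation and ATP depletion.

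Evidence for this effect comes from one helicase, so run both tubes for every new enzyme.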